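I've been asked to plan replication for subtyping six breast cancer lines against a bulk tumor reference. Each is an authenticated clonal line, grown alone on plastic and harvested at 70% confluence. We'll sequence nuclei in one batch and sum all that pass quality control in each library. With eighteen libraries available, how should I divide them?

Mislabeled lines are the familiar fear, but these are authenticated.

What makes me pause is treating a recovered population as equivalent to whole tissue. With surgical specimens, normal nuclei can drag the sum toward the wrong subtype, probably because their share differs from their contribution to bulk RNA. Reports are mixed, so with tissue I'd start from neoplastic nuclei alone and check against paired bulk data.

But that requires normal cells in the sample. A clonal cancer line grown alone has no vessels, leukocytes or fibroblasts. My total is already a neoplastic-only profile.

I'll therefore spend the libraries on three independently grown cultures per line. For each, I'll sum every passing nucleus, normalize to the reference and assign a subtype, then report agreement among the three.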